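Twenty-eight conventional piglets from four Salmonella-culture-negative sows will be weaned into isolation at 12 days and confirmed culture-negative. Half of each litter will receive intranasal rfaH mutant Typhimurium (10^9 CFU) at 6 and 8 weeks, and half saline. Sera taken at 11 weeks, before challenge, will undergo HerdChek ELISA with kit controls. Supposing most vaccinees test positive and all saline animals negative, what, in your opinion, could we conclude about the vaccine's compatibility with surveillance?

HerdChek detects antibodies to Salmonella lipopolysaccharide, including the O antigens of Typhimurium, regardless of whether a vaccine or a field strain induced them. Loss of rfaH reduces expression of the genes for the outer core and O antigen, so the hope is that vaccinated pigs will be protected while remaining seronegative. That depends on too little of the relevant antigen remaining to provoke a detectable response.

Could the positive readings instead reflect colostral antibody? Culture-negative sows can be seropositive from earlier exposure. However, maternal IgG has a half-life of roughly two to three weeks, so only a small fraction would remain at 11 weeks. More decisively, each litter is split between treatments. Persisting maternal antibody would appear in saline littermates too, and all of those are negative. It cannot reasonably explain the result, and sampling before challenge excludes a response to the challenge strain.

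We could therefore conclude that this vaccine, given as two intranasal doses of 10^9 CFU, induces antibodies detected by the surveillance assay and is not compatible with surveillance based on that test. Three weeks after the booster, most vaccinated pigs would be classed as Salmonella-exposed, and a vaccinated herd could receive a worse serological rating without any field infection. Under this regimen, the rfaH mutation does not allow HerdChek to distinguish infected from vaccinated animals.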